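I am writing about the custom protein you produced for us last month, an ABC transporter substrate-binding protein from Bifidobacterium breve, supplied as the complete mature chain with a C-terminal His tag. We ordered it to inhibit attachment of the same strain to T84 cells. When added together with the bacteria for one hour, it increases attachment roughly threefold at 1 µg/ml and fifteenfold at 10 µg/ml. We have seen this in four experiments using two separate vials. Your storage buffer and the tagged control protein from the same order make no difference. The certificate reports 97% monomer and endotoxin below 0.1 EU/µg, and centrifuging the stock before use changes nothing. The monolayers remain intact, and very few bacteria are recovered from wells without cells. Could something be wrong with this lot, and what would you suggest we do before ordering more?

A faulty lot is unlikely. Your results suggest that the protein binds both B. breve and T84 cells and bridges them, or, less likely, that it clumps the bacteria. A complete mature chain can reattach to bacteria and tether far more than it blocks. Your controls and the certificate argue against buffer, tag, endotoxin or protein aggregates, so a new lot would probably behave the same way. Please hold off reordering.

With your remaining stock, pretreat bacteria and monolayers separately at 10 µg/ml for 30 minutes, wash, and compare attachment with simultaneous addition. Examine the treated bacteria under the microscope and test them for retained protein by flow cytometry with an anti-His antibody, including untreated bacteria as a control.

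Coated, dispersed bacteria that attach better support bridging. Clusters indicate agglutination, which even a monomeric stock can cause, and you should then quantify by imaging. If only monolayer pretreatment works, repeat on lightly fixed cells, where losing the effect would suggest a host response. If monolayer pretreatment inhibits instead, you have a usable blocking protocol.

If the protein binds the bacteria, order a small pilot batch of the substrate-binding domain alone, using a predicted structure to remove the mature chain's N-terminal region. The right boundary for your protein is uncertain, so confirm that the fragment still binds T84 cells and that bacterial binding falls to background, since even weak binding can bridge. Then compare it with the full-length and control proteins at 0.1 to 10 µg/ml, going higher if it has not saturated the cells. If the two activities cannot be separated, use Fab fragments against the protein, as whole IgG can agglutinate bacteria.

The enhancement itself is worth pursuing, but does not show that the bacteria use their own copy to attach. Inhibition by the fragment would support a role in adhesion, ideally alongside a mutant or knockdown.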